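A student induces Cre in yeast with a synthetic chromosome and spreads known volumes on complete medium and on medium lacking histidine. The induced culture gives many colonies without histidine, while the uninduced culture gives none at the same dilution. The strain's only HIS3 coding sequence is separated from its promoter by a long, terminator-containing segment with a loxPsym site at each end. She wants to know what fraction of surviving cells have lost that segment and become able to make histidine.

The calculation follows from asking what a cell must do to form a colony.

When Cre-induced yeast are selected for stress tolerance, growth is not tied to any particular DNA change. Cells that escape recombination avoid its damage and can account for most colonies, even beside a blank control. That situation calls for simultaneous selection on a record of Cre activity, followed by genotyping.

Here, the segment blocks expression of the only HIS3 copy. Its removal is what permits growth, so the plate selects directly for the heritable event being counted. Ordinary colony counting is appropriate.

1. Let N be the concentration of viable cells after induction, and let f be the fraction with HIS3 activated by the deletion.

2. Spreading volume V₁ at dilution d₁ on complete medium gives an expected count of C₁ = N × V₁ × d₁. Write a thousandfold dilution as 0.001.

3. Without histidine, only cells expressing HIS3 form colonies. Assuming they plate equally well on both media, the expected count is C₂ = f × N × V₂ × d₂.

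4. Dividing the second expression by the first cancels N and gives f = (C₂ × V₁ × d₁)/(C₁ × V₂ × d₂).

5. The uninduced plate shows that preexisting His+ cells were below detection at this dilution, so there is nothing to subtract.

6. For independent Poisson counts, the relative standard error of f is approximately √(1/C₁ + 1/C₂). Separate inductions will also capture variation between cultures.

Cells that escaped Cre grow on complete medium and fail without histidine, so they enter only the denominator, where they belong. Cells killed by recombination enter neither count, which suits a question about survivors. The student can report f and its uncertainty as the frequency of this activating deletion among surviving cells.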